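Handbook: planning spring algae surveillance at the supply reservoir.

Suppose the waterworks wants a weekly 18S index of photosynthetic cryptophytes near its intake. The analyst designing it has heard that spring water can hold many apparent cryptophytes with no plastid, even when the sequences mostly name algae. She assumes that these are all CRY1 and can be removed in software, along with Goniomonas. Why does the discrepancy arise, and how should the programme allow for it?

An 18S assignment reports sequence resemblance without showing whether the cell has a plastid. In Římov Reservoir, cryptophyte-probe-positive cells showing none make up about two thirds of surface eukaryotes before the bloom, when CRY1 explains few of them. Kinship with the algae, and hence shared read names, is one hypothesis. Probe binding by other flagellates is another.

1. Pair each DNA sample with a Lugol-fixed aliquot stored in darkness, so that any week can be examined later.
2. Count and size plastid-bearing cryptophytes in settling chambers. Their biovolume gives a record independent of sequence names.
3. Compare counts with reads lacking CRY1 and Goniomonas on six to eight dates from before the bloom to after it, since our reservoir need not behave like Římov.
4. Express both as shares of identical taxa and sizes, because different denominators can create disagreement by themselves.
5. Approve the DNA index for relative abundance, with occasional microscopy, only if it follows the counts. Until then, send the waterworks counted biovolume.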